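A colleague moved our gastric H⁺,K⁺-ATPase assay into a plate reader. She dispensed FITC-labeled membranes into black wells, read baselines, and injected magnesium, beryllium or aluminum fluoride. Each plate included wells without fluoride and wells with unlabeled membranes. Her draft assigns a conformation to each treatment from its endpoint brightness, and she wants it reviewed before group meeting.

The aluminum assignment should be withdrawn. Whatever instrument reads the dye, aluminum fluoride can dim it nonspecifically enough to overwhelm real signals, which are under a tenth of baseline. None of her control wells brings FITC and the complex together, so none could expose this.

She should add true E2P wells containing 5 mM each of MgCl₂ and phosphate, then compare only beryllium and magnesium fluoride with them, using signed percent changes at plateau, corrected for dilution and drift. The aluminum state needs structural work or radiolabeled antagonist binding.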